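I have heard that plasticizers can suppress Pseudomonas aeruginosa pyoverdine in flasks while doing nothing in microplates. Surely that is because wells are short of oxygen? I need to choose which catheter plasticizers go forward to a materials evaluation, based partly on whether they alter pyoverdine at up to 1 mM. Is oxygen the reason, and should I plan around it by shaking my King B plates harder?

It might be oxygen, but nobody has shown that. Delivery is another candidate, since poorly soluble compounds may disperse in flasks yet separate out or enter the plastic in wells. Harder shaking is therefore an untested fix.

Do plan around the discrepancy itself. In one strain at least, certain plasticizers at 1 mM cut pyoverdine by about 20–80% in M9 succinate flasks while appearing inactive in King B plates. Swapping only the medium may not recover the effect.

Repeat every plate negative at 1 mM in 5 mL of M9 succinate in shaken 50 mL Erlenmeyer flasks. Compare supernatant A405 divided by culture A580 with a matched solvent control. Include cell-free compound blanks and examine each absorbance, because droplets or clumps can distort the denominator.

To qualify plates for later work, grow triplicate wells and flasks from one M9 succinate inoculum, including solvent controls and 1 mM TXIB, which is active in flasks. Switch only if the flasks show reductions and the wells match each in size. For this catheter shortlist, use the flask results.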